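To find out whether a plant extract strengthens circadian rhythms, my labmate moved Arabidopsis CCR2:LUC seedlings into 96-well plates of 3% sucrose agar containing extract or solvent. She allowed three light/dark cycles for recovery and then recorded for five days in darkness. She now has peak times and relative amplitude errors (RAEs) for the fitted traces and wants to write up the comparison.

Her recovery period may have weakened the controls. Three cycles in wells can increase damping and failed fits and delay peaks about three hours, so an extract that merely prevents this would seem to strengthen and advance rhythms. She should load both groups late in the day and record from that dusk. If pretreatment is essential, she should test age-matched solvent controls after zero to three cycles, since the evidence is limited, and use the shortest workable stay. She should report failure percentages and compare (sum of fitted RAEs + number of failures) / total seedlings.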